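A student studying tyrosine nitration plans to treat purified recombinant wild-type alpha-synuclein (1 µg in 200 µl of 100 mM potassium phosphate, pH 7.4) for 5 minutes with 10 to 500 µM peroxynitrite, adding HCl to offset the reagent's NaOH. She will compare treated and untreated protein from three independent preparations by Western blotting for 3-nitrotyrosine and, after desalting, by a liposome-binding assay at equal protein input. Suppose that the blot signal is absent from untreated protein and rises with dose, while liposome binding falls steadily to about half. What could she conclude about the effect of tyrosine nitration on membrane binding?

One microgram of this 14.5 kDa protein in 200 µl is about 0.35 µM, so peroxynitrite is in roughly 30- to 1,400-fold excess. It decays within seconds at pH 7.4, making each treatment a brief pulse. Perhaps 30% yields hydroxyl and nitrogen dioxide radicals, ample to modify the protein without restricting the chemistry to nitration.

The main competitor is methionine oxidation. Alpha-synuclein has four tyrosines and four methionines, with no cysteine or tryptophan to absorb oxidant. At a few hundred per molar per second, direct reaction alone would oxidise roughly 10 to 40% of the methionines at the top dose, with radicals adding further damage. Methionines 1 and 5 lie in the membrane anchor, whereas three of the tyrosines lie in the largely unbound tail. This could plausibly explain much of the binding loss. Dityrosine cross-linking is also possible, though dilution disfavours it. Desalting removes neither modification, and the blot does not reveal the fraction nitrated.

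She can conclude that peroxynitrite nitrates the protein and reduces binding, but not that nitration causes the reduction. She should measure the modifications by mass spectrometry, isolate monomer, and test whether methionine sulfoxide reductases A and B restore binding. An identically treated mutant with all four tyrosines changed to phenylalanine would show whether the loss requires tyrosine.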